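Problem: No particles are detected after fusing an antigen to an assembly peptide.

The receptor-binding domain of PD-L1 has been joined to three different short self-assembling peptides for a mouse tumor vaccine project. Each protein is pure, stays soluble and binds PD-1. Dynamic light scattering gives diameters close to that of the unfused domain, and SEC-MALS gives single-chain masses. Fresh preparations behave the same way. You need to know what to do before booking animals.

Action: Keep these constructs. Fusions that size as monomers in dilute buffer can still be substantially more immunogenic, so redesigning now could waste a good candidate. To prioritize them, look for slightly slower dissociation from immobilized PD-1 in replicate SPR runs, and longer lymph node retention over at least 72 hours, both relative to unfused antigen. Neither is a validated predictor, so exclude nothing on that basis. Decide by immunizing against an unfused control with matching boundaries, dose and adjuvant. Insist on assembly only when the product or its epitopes require it.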